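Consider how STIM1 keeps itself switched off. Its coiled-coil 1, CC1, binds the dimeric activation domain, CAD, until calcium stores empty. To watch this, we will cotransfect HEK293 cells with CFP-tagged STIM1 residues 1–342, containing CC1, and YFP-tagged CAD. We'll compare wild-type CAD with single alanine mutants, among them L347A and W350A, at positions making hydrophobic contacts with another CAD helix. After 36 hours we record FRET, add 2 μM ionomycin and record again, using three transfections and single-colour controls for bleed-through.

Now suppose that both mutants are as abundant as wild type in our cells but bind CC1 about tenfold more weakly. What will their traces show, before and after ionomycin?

FRET here reports how much of the ER-anchored CC1 fragment has CAD bound to it. With stores full, wild-type YFP-CAD docks on CC1, close to CFP, and FRET is high. Ionomycin empties the stores, the luminal domains pair up, and CC1 rearranges and releases CAD into the cytosol, so FRET falls over roughly a minute or two.

A mutant that binds tenfold more weakly occupies fewer sites at rest. As a rough illustration, if free CAD is at three times the wild-type dissociation constant, occupancy drops from 75% to about 23%. The exact loss depends on expression, so we should not expect tenfold less FRET.

Since these residues pack against another CAD helix, we might wonder whether the alanines loosen the dimer. That could be why binding is weaker, and it would matter if we claimed that L347 and W350 touch CC1 directly, which this assay cannot establish. But we are predicting traces from a given loss of affinity, and either route leaves less CAD on CC1.

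We therefore expect both L347A and W350A to start well below wild type, with more of their YFP already diffuse in the cytosol. After ionomycin, each will show only a small further fall as the remaining bound CAD is released, while wild type falls steeply. All three traces will end near the same low baseline.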